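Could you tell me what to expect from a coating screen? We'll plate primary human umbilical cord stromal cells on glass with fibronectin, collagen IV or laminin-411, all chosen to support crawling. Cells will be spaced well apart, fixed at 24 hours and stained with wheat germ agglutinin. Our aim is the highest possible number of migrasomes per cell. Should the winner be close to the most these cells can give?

People usually fret about assigning migrasomes to the wrong cell, but your wide spacing should keep the networks separate.

What catches my attention is that every candidate got into the screen for the same reason. When a shortlist is built around one way of making something, it can omit conditions that favour another way. It will still produce a winner, and nothing in the numbers will tell you what was missed.

Your list is built around locomotion, yet a membrane fibre can also be left behind when the edge of a stationary cell pulls back. If cord cells make migrasomes on such fibres, your best count could fall short of what is attainable, and you might mistake a limit of the screen for a limit of the cells.

Primary human marrow stromal cells do make migrasomes without travelling. At 24 hours, poly-L-lysine gives them more per cell than any of your three proteins, probably by holding the fibres more firmly. The evidence is narrow, so for cord cells this is a suspicion, and I can't predict the size of any gain.

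Add poly-L-lysine at 5 µg/cm², with fibronectin at the same density. Image all the way around each cell, count over 50 cells per replicate, and compare medians in three independent experiments. If the suspicion is right, poly-L-lysine should lead each time.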